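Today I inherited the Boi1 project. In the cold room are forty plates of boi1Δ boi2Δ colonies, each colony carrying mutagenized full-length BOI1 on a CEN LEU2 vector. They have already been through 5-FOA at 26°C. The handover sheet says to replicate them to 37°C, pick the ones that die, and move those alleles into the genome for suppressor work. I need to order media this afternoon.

I need three sets of plates, for 26°C, 35°C and 37°C, and 35°C will decide what I pick. Boi1 mutants that fail there can grow again at 37°C, possibly because heat raises PI(4,5)P2 and steadies the damaged PH domain. Following the sheet would throw them away. I will measure the shelves, score after two days and confirm the rare hits by serial dilution. The alleles will stay on their centromeric vector, since integration has not yielded such mutants. Suppressor selection will also run at a verified 35°C, beside an empty-vector control.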